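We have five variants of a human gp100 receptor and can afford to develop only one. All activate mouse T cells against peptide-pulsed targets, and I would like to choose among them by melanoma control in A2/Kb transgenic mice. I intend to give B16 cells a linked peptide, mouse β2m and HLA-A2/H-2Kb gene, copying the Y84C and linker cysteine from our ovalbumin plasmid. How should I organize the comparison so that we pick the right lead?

Change the target construct first, because your ranking depends on it. In this chimera, mouse β2m with either your disulfide trap or Y84A can abolish recognition, leaving every candidate looking equally useless.

Encode the human β2m leader and your epitope, then 15 glycine-serine linker residues without cysteine, mature human β2m, another 20 glycine-serine residues and the anchored chimeric heavy chain. Retain native Y84 and make H74L, numbered on the mature chain. This combination has the best support, though the evidence is thin and the contribution of each change is unresolved.

Verify human β2m on the surface. Then require killing and cytokine release above a matched irrelevant-epitope trimer, running pulsed targets alongside and including neat supernatant.

Add an almost nonbinding receptor to your panel. If it also performs well, abundant antigen may be concealing differences between candidates.

Once you have confirmed that engineered and parental tumors grow comparably, randomize mice to equal doses of receptor-positive cells. Finally, test your favorite on HLA-A2-positive human cells that express gp100 naturally, since tethering bypasses processing.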